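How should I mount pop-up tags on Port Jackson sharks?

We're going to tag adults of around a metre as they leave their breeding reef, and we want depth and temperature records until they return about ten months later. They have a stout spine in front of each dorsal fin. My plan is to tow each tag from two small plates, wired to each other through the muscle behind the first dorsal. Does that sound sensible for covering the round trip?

A pop-up tag builds its record while the shark tows it, then transmits after surfacing, so your track lasts only as long as the mount does. Wires through muscle can work out of a shark's back. In spurdog, mounts behind the first dorsal fin tend to come away whole at about six to seven months. Something similar in your animals would cost you the return journey.

Pilot the attachment on adults of your target size before committing all your tags, and collect any that surface ahead of schedule. Look for plates and wire still attached to the harness.

The first placement to try is farther forward, with a plate on either side below the fin and the front wire through the cartilage where the spine starts. That can give a year's retention on large female spurdog, though it may not carry over to your species. Use a similar-sized carcass to find a path that avoids the vertebral column.

If complete mounts come off early, review the wire path and program release for before those losses started. If they stay on for ten months, fit the rest the same way.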